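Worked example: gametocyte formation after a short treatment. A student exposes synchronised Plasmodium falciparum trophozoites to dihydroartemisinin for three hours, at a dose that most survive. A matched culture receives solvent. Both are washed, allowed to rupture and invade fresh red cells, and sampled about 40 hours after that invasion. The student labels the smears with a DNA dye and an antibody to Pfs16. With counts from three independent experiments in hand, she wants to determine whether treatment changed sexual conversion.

A round of invasion separates the treatment from the staining. The cells on these slides are the progeny of the exposed parasites, which makes this a next-cycle measurement.

Timing matters because Pfs16 can mislead when rings receive dihydroartemisinin and are scored within that very cycle. The positive fraction may then grow without any detectable increase in developing gametocytes, and a claim of induction needs day-4 morphology or an independent reporter. For the cycle after exposure, the available evidence, though limited, indicates that Pfs16 agrees with those readouts. The student can therefore analyse her slides in the ordinary way.

For each culture, percentage conversion is 100 × Pfs16-positive parasites / all parasites counted. She should identify parasites by the DNA dye, score coded slides, and apply one positivity threshold to both arms. Sampling before the progeny rupture keeps further multiplication out of the denominator.

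She then divides the treated percentage by its matched control and reports the three ratios with their spread. A consistent rise supports increased conversion in the cycle following trophozoite exposure.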